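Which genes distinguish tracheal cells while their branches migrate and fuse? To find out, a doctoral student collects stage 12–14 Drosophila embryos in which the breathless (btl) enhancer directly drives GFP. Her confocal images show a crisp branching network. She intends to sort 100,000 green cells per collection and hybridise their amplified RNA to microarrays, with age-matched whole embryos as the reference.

The customary design sorts on btl and subtracts a ventral midline profile, but this corrects for only one of several unwanted tissues. The reporter is also active in lateral ectoderm, endoderm and amnioserosa, and the sorter takes these wherever they are bright enough.

Trachea makes up roughly 5–10% of the embryo. Since an exclusive marker's enrichment is its tissue's RNA share in the sort divided by that in the embryo, clean cells could give ten- to twentyfold. With btl, anticipate only about twofold for trachealess. The evidence is limited, and gating, array compression and non-tracheal expression may share the blame.

The student should choose another enhancer, or demand two labels that intersect only in trachea. Switching to btl-GAL4 is no assured remedy. Whichever she chooses, she should inspect whole embryos at high gain throughout stages 12–14, then test several gates by qPCR for trachealess, single-minded, twist and markers of any other fluorescent tissue. She can proceed when trachealess clearly outstrips the rest. Otherwise, her profile describes reporter-positive cells and its candidates require staining. For confocal work, btl remains suitable.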